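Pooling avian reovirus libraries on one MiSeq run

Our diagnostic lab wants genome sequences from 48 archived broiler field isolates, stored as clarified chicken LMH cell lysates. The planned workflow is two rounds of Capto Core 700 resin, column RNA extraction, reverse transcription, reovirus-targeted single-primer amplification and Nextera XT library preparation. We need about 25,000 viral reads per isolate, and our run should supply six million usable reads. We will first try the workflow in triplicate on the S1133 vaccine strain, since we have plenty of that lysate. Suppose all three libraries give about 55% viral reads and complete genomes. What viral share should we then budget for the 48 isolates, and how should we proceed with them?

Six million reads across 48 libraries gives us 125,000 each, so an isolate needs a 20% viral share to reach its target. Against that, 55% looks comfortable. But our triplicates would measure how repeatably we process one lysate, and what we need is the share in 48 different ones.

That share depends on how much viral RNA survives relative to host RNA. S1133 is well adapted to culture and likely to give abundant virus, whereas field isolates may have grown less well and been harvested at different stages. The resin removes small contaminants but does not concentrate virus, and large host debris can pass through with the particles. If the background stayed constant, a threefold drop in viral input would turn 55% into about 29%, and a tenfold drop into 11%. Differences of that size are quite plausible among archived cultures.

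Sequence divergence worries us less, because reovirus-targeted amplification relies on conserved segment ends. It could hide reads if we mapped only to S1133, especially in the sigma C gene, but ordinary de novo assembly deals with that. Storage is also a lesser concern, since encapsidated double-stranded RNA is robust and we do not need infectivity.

During the resin step, small molecules enter the beads while anything above roughly 700 kDa stays outside with the virions. That includes ribosomes, so extraction probably hands the reverse transcriptase plenty of chicken rRNA. Can targeted priming ignore it when virus is scarce? Even occasional mispriming on such an abundant template could fill the library, and reweighting the pool cannot help if nearly every library is poor. We should remove the competitor before it is copied.

How severe this becomes could not be calculated from our pilot. Experimental evidence on these viruses, though limited, puts field isolates at typically 1–5% viral reads, and usually above 50% once host rRNA is depleted. Mapping a small run of our own isolates to chicken and virus would show whether that holds.

We should expect only a few percent as planned, far short of the 20% needed. We will add probe and RNase H depletion of chicken rRNA before reverse transcription, provisionally budgeting 50%. Because isolates vary widely, we will test a handful of depleted field libraries before pooling all 48.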